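A hasty reader, seeing a simulated brain circuit fail after its connection strengths are shuffled, concludes that learned wiring explains its skill. Yet shuffling also deprives some neurons of enough inhibition, probably unsettling the whole circuit. Suitably balanced random wiring can do nearly as well.

Biologists can be similarly misled by a mutation that separates the gene regulator YAP from its partner TEAD. It weakens association with another partner, SRF, as well, so TEAD gets credit for SRF's work. These cases share a logic: one intervention causes two losses.

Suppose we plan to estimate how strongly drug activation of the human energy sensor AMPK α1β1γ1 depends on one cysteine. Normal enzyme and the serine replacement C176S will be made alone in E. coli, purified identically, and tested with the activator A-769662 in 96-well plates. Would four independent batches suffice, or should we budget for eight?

This estimate also assigns a whole deficit to one deliberate change, although shared machinery lets other losses come along with it. The replacement is our shuffle, and the overlooked partner is a phosphate that stabilises the drug's pocket. Eight batches would merely give a more precise overestimate of the cysteine's direct role.

In bacteria, normal AMPK phosphorylates itself at Ser108 of its β1 subunit, reaching about 60% occupancy. C176S shows no detectable phosphorylation there, although it can still be switched on and regulated. Spend the first batch on making the pair comparable. Treat both with the activating kinase CaMKK2 and MgATP until phosphorylation at Thr172 and Ser108 levels off, and confirm equal occupancy by mass spectrometry. Then use the scatter among matched batches to choose between four and eight.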